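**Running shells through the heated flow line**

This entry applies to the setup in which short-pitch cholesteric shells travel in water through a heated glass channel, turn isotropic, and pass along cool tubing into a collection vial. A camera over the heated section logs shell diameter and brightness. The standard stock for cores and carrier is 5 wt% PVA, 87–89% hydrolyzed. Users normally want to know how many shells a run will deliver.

The camera log is made while shells are still hot, upstream of where order returns. With the standard stock, shells can pass the camera whole and break in the outlet within seconds of becoming cholesteric, so the log can badly overstate delivery.

1. Measure the clearing onset and confirm that you need to exceed it. Shells kept cholesteric can use the standard stock.
2. Otherwise, make both cores and carrier with 5 wt% PVA of 98% hydrolysis or higher, dissolved at about 90–95 °C. Hydrolysis is what protects them, and extra chain length is no substitute.
3. Expect few or no focal conic domains during warming, because these grades largely or wholly prevent the anchoring switch.
4. Send a counted portion through while filming the cooling zone, then count what arrives. Survival is known only qualitatively, for one mixture family, so verify it here.
5. If shells break, increase hydrolysis before altering the cooling rate, since the grade is the likelier cause.
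6. Bypass the heater when uniform reflection is required, because cleared shells return with a persistent, irregular texture.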